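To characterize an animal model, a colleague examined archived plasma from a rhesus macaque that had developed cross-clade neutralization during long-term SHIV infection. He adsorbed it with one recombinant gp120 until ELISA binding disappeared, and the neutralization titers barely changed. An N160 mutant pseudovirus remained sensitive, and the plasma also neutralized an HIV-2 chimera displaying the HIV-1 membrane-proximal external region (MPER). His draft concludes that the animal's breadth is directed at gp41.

The main gap is that he never tested the N332 supersite. In humans, something like half of broad N332-dependent plasmas can keep most of their activity after gp120 adsorption, for reasons still unsettled. Losing the ELISA signal shows only that binders to his protein were removed. Human findings are themselves mixed and may not carry over to macaques, so he should compare adsorption with knockout results in each animal.

I recommend the following work, in order of priority.

First, he should titrate the plasma against existing single-round pseudoviruses lacking one or two supersite glycans, beside their parents. A single deletion can miss antibodies that make do with a nearby glycan. Reproducible losses in at least four backgrounds, ideally of several subtypes, would support N332 dependence despite the bead result.

Second, he should repeat adsorption for three or four rounds with separate gp120s from several sensitive strains. A control-to-treated ID50 ratio above two counts as an effect on each virus in a cross-clade panel. Weak effects argue only against the CD4-binding site, and tentatively. Strong effects still permit apex or interface dependence.

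Third, he should cover positions 166, 169 and 171 as well as 160, because apex antibodies often tolerate loss of N160. Interface mutants follow if needed. Kifunensine-grown pseudovirus can suggest glycan involvement but cannot name the site.

Fourth, his gp41 claim requires MPER peptide to compete neutralization of HIV-1 strains, since chimera positives frequently fail that test. Any CD4-binding-site claim similarly needs competition by a resurfaced core, or blocking of adsorption by a non-broad antibody to that site.

Finally, he should weigh all assays, ranking sites by median titer loss and the proportion of viruses affected. A mixed or undefined verdict is acceptable. Mutations may reshape Env, so only antibodies isolated from this macaque could prove the epitope.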